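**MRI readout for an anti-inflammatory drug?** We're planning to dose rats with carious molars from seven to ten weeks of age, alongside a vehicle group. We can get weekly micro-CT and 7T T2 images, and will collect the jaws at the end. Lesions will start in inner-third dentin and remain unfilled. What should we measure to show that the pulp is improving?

**Best answer:** To measure recovery, you need to know what recovered tissue looks like. If a supposed disease sign is also present in health, successful treatment won't remove it, and its disappearance may mean something else entirely.

Suppose you chose fading T2 signal. A healed pulp could keep its bright horn and be called a failure, while an unfilled lesion that reached the pulp could darken and be called a cure.

Bright horns are normal in young rats and aren't evidence of lingering pulpitis. Inflammation widens the bright area without detectably lifting the peak, so follow extent across adjacent slices. You could try the fraction of coronal pulp above a masseter-normalized threshold set from age-matched sound controls, though this needs validation. Score focal darkening at an exposure separately, as likely severe inflammation, and confirm any benefit with CD43 and CD68 staining of the jaws.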